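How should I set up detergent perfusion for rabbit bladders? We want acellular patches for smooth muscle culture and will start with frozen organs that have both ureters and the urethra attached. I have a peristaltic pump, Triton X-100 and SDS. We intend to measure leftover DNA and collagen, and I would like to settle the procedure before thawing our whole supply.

Most people would first pump through the ureters and let the bladder swell, with the overflow leaving by the urethra. In frozen and thawed bladders from young Sprague Dawley rats, that is the poorer choice. Relative to draining through a cut apex, it leaves double or triple the DNA per wet weight, with only half to two thirds of the collagen and a quarter to half of the glycosaminoglycan. Whether a larger species behaves likewise is an open question, so make this the first thing you test.

1. Thaw a few bladders. Cut the apex off half of them so that fluid runs straight out, and let the others fill. Make a real cut, because detergent may enter through the exposed edge, and a drain in an intact organ might not be equivalent.
2. Give both sets identical treatment through both ureters. The rat recipe uses a pump rate of 3 ml/min for 6 hours of 1% Triton X-100, 1 hour of deionized water and 2 hours of 1% SDS, followed by thorough washing. For a rabbit's thicker wall, it is only a starting point.
3. Section both sets alongside native tissue, stain with DAPI and compare wall thickness. A thin wall alone won't tell you whether the tissue stretched or lost material.
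4. Assay DNA and collagen per dry weight, so that differences in retained water don't distort the comparison.
5. If you must meet the usual 50 ng DNA/mg dry weight, check that explicitly. Even opened rat bladders probably miss it. You could try a nuclease step, but I can't promise that it will help.

Don't count on extra SDS to rescue a filled organ. In filled rat bladders, trading an hour of Triton for a second hour of SDS costs half the glycosaminoglycan and still leaves nuclear material.

If your two sets come out alike, use whichever shape suits you. If the opened ones come out better, cut the apex off the rest.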